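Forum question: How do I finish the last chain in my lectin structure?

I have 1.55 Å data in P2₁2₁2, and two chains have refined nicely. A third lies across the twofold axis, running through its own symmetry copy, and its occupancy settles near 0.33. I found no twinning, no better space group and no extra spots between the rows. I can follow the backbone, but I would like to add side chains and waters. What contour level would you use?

Best answer: No contour separates superimposed copies. Build in a temporary tripled cell instead. If the alternatives can alternate along a, reindex as (3h, k, l), add two translated copies of each ordered chain, and place the third chain once, clash-free, at full occupancy. Crucially, extend your existing free-R flags to all unmeasured reflections, so that REFMAC5 fills them with calculated values and separates the densities. Keep the translated chains identical, and check geometry closely, because these maps favor your model. For deposition, collapse to the true cell, restore occupancy 0.33 and refine against the original data.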